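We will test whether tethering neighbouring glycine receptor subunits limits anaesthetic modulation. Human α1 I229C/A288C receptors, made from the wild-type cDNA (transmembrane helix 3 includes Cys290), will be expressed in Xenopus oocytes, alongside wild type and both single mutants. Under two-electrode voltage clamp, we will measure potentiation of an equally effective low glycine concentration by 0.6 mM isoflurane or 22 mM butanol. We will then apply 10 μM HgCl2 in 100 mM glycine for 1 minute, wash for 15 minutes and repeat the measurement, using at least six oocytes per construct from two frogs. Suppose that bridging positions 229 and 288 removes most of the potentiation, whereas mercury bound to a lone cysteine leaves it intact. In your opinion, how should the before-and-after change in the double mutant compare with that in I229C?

The double mutant should lose most of its potentiation by both isoflurane and butanol, whereas I229C should change little.

Mercury can bridge 229 in helix 1 to 288 in the neighbouring subunit's helix 3 only when both are cysteines, and that bridge should survive the wash. Native Cys290 might seem an alternative partner for 229, but two residues along a helix is a turn of about 200°, so it points away from the interface that 288 faces. I229C also retains Cys290, so the design would expose any such bridge. I229C should therefore carry only a harmless lone adduct, and the double mutant's selective loss can be assigned to the 229–288 tether.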